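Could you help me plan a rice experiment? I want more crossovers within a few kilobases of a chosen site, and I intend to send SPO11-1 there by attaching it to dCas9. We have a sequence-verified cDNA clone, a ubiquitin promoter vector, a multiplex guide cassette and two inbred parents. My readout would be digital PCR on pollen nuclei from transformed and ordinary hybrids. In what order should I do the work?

Recombinant calls in this assay arise when a partition shows one parent's allele at one marker and the other parent's allele at the next. A crossover produces that pattern, but so can a typing error, and over a few kilobases the two may be equally common. You therefore need both an active fusion and a measure of false calls.

First, set the cDNA aside and clone genomic SPO11-1 with its introns. A cDNA fusion can be perfectly in frame yet leave a rice spo11-1 mutant sterile, so you should not expect it to stimulate crossovers. Missing splice forms or intron-dependent expression might explain this, but neither is established.

Second, prove function. Transform callus grown from a spo11-1 heterozygote's seeds, find the homozygous mutants among the regenerants and compare their seed set with that of mutants given dCas9 alone. Look for intact fusion protein in anthers, because cleavage could free SPO11-1 and give a misleading rescue.

Third, generate plenty of hybrid events, as perhaps only one in a hundred will be suitable. Check full-length protein, measure the guides individually and test binding by ChIP-qPCR. Binding alone does not show activity.

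Fourth, run three samples side by side: test hybrid, wild-type hybrid and a blend of the two parents' pollen. The blend contains no true recombinants and gives your background. Keep only probes that distinguish alleles cleanly. Use 1,000–2,000 nuclei per 26,000-partition well, allowing for roughly 80% going untyped.

Fifth, express each rate per genotyped nucleus and calculate (test − background)/(control − background). Give the raw ratio too, although it is pulled toward one. Carry all three counting errors into the interval, because the corrected denominator is small.

Finally, repeat the measurement in offspring heterozygous across the region, including fusion-bearing siblings without guides, and check the baseline in F2 plants at two meioses apiece. Laboratories have had mixed success even with functional fusions, so let these checks decide whether yours works.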